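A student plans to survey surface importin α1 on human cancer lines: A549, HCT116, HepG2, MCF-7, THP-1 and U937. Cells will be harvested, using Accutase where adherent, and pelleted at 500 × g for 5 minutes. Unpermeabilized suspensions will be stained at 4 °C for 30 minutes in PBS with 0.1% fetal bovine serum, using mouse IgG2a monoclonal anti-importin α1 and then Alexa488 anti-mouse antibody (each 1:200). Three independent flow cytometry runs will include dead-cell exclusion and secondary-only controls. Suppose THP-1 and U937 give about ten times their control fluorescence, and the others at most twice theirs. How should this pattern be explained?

Let's start with what the cytometer sees: Alexa488 wherever mouse antibody has stuck, by either end. Our two bright lines, THP-1 and U937, are also our only monocytic lines, and both carry Fc gamma receptors. These include CD64, which binds monomeric mouse IgG2a with high affinity. A 1:200 dilution plausibly gives roughly 1 to 5 μg/mL, or 7 to 30 nM, enough to occupy much of that receptor. Our 0.1% bovine serum provides essentially no block.

Now suppose there were no surface importin α1 at all. The primary would bind CD64, the secondary would label it, and tens of thousands of receptors per cell could easily give a tenfold shift. The four epithelial lines would stay near background. Our secondary-only control misses this because it lacks the IgG2a, and typical goat or donkey secondaries bind these receptors poorly. We would get exactly the supposed pattern.

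Could the antibody instead recognise an unrelated surface protein? Possibly, but that needs an accidental epitope confined to these two lines, whereas Fc binding is already expected. Accutase might trim antigen from the adherent cells, but it is fairly gentle and would not make the monocytic signal specific.

We should therefore read this as most likely Fc receptor binding, with surface importin α1 unproven. We repeat with human IgG or an Fc block effective against CD64, alongside a concentration-matched IgG2a isotype control. We expect the isotype to be similarly bright without blocking, and both signals to collapse with it. Any remainder should fall after KPNA2 knockdown before we call it importin α1.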